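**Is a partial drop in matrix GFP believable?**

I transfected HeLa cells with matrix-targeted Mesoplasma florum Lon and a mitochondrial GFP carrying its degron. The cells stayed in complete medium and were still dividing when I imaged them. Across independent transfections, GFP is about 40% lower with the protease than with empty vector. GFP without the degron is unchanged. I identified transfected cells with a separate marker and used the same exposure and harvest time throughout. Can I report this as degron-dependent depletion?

**Best answer**

Yes, report it as partial depletion.

Culture conditions can mislead you with this protease in ade2 budding yeast. There, degradation becomes detectable only when adenine runs low and growth slows, so a well-fed, dividing culture can give a false negative. You are working in HeLa cells, however. Transfected human cells can lose roughly a third to a little over half of the reporter without adenine withdrawal, so keep your medium and harvest schedule.

Your controls support the ordinary reading. The empty vector shows that the drop requires the protease, and the degron-free reporter shows that it requires the tag.

Subtract background, average the mitochondrial GFP intensity of the marker-positive cells in each transfection, and divide by the matching empty-vector average. One minus that ratio is the fraction lost. Repeat this for the degron-free reporter and plot both, treating each independent transfection as a replicate. If you move on to a functional target, measure its depletion too, since the remaining protein may be enough to do its job.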